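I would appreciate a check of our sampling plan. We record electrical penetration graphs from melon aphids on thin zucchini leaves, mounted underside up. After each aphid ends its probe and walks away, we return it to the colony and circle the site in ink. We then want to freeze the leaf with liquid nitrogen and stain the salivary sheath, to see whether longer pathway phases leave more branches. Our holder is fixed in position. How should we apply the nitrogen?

The natural choice is to pour straight onto the exposed, marked surface, and here that is right.

Direct pouring causes trouble when an aphid is still feeding and its stylets must remain in the leaf to identify a cell. The stream tends to sweep off the insect and withdraw them, which is why such samples are frozen from the opposite face with the aphid hanging below. Your aphids have finished probing and are back in the colony before you freeze. The sheath is hardened saliva lodged within the tissue, with no insect attached to pull on it.

Keep your fixed holder. Photograph the circle against the veins, since solvents may remove the ink, and pour over the site until the tissue is frozen. Keep it cold as you transfer it to your usual processing solution, then stain, count the branches and pair each count with its recording.

You need no extra freezes to cover lost stylets. Allow ordinary spares for handling, and process a few leaves first to confirm that you can follow a whole sheath and assign it to the recorded probe.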